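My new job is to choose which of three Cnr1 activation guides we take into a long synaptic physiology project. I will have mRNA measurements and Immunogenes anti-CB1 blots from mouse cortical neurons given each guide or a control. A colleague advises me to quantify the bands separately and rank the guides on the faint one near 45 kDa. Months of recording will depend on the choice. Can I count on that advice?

Yes, I can count on separate measurement to keep a selective rise from being buried. With this antibody, activation lifts the 45 kDa band roughly two- to fivefold and leaves the heavy 33 kDa band without a clear change. Ranking on the heavy band could make three working guides look useless, and summing would squeeze them together. The upper band is the first readout to try, though its fold change is not that of total receptor.

Not every lab gets the same result, so I need to see how our cultures behave. After confirming the mRNA increase, I will blot twofold dilutions of control and activated lysates and read each band where signal follows load. For every guide, I will record both bands as (band/actin) divided by the control mean of that same ratio.

If only the upper band rises, I will shortlist on it and take forward the best guide that also shows an increase with the Cayman antibody or an agonist assay. If both rise equally, I will rank on their sum. If neither rises, I will change antibodies before discarding any guide.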